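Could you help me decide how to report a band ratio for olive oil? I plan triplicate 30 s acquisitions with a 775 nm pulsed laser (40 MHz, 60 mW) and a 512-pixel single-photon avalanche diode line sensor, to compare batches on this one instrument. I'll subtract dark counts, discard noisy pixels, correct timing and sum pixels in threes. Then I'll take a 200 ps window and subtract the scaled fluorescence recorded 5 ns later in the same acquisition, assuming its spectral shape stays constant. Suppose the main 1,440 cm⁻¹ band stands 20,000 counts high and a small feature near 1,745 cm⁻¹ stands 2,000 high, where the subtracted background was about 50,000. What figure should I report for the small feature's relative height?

My first concern is whether uneven pixel sensitivity could create the small feature, since a 4% error on 50,000 counts would match it. However, the same pixels record both windows, so their sensitivity pattern is subtracted along with the fluorescence. What remains multiplies only the Raman signal, where a few percent would move a ratio of 0.100 by just a few thousandths. Olive oil also has a real ester carbonyl band at 1,745 cm⁻¹, and this height is plausible for it.

Subtraction does leave noise. I estimate roughly 300 to 600 counts, depending on how much the late window is scaled up. Residual timing errors could add a repeatable ripple, which I'd gauge from the empty region above 1,800 cm⁻¹. That affects the uncertainty, but is unlikely to account for a properly shaped band in the expected position.

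I'd report 2,000/20,000, or about 0.10, as the background-subtracted 1,745/1,440 height ratio on this instrument, uncorrected for spectral response. Counting uncertainty is roughly 0.02 to 0.03 per acquisition, so quote your triplicate spread and any baseline ripple alongside it. Keep the 50,000 background counts out of the ratio.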